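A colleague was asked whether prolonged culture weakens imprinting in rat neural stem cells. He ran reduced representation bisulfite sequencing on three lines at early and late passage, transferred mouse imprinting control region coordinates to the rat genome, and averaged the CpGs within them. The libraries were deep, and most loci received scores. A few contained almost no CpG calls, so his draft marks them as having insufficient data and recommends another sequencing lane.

Nearly empty intervals in deep libraries, with coordinates borrowed from another species, suggest that the reads may be sitting next door. The mouse boundaries were approximate even before transfer, and this assay samples DNA in patches. A shift of a few hundred bases can exclude an entire patch, which another lane would not fix.

He should test passage differences without the coordinate filter, then view every covered CpG across each locus, its internal gaps and 1–2 kb beyond. Adjoining runs that start near 50% and drop steeply in the late cultures across lines justify bridging a gap or moving an end to the last matching site. Other neighbouring DNA should stay out.

He can then rescore all samples on identical boundaries, averaging percentage methylation over every CpG with at least 20 reads throughout, and show both versions with site counts. Loss during culture is not unique to imprints, so important additions need allele-specific confirmation. The insufficient-data label belongs only where this inspection also finds nothing usable.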